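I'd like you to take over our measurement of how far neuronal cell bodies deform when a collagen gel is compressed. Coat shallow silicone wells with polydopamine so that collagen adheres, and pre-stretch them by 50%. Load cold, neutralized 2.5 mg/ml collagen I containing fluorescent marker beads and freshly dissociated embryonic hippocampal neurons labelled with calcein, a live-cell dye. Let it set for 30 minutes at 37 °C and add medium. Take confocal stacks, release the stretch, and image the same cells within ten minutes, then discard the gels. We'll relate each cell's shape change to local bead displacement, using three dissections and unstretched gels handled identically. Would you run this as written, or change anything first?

Releasing a 50% pre-stretch shortens the well by a third, so we should see beads converge and cell bodies change shape with them. Let's ask whether we could see that without the collagen doing the squeezing.

Freshly dissociated neurons can round up or bleb on their own, and illumination can make that worse. But ten minutes is short, those changes have no reason to follow the compression axis, and your unstretched gels would show them too. The gel might slip or compress unevenly, but polydopamine helps anchor it, and the beads report what actually happened around each cell. Neither worry calls for a change.

The cold loading gives me more pause. Cells sink until the collagen sets, and I know polydopamine binds cells as well as collagen. A neuron stuck to the floor could be deformed directly by the silicone while nearby beads moved in step, giving a convincing correlation for the wrong reason. Unstretched gels wouldn't expose that.

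How many would get there? A cell ten micrometres across sinks a few micrometres per second in water, and perhaps tens of times more slowly in collagen solution. Over several minutes of gelation, that suggests tens of micrometres to a hundred or so. Some cells will probably land, but plenty should stay suspended unless the gel is extremely thin. Your confocal stacks can already distinguish them, since an embedded cell has beads beneath it, so I see no reason to alter the casting.

I also wondered whether the cells have had time to grip the matrix. They may not have, but a network with pores generally smaller than a cell body can push on it without mature adhesions. The result will describe freshly embedded neurons, which is what you've chosen to measure. Long-term survival and neurite growth don't matter in gels discarded straight away.

I'm fairly confident this will work, and I'd run it as written, simply choosing cells that sit several diameters above the silicone with beads on every side.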